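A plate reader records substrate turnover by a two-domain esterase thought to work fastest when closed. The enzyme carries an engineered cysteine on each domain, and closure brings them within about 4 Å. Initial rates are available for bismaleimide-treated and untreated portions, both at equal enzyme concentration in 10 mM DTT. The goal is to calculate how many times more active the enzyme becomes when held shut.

The usual calculation divides the treated rate by the untreated rate, which assumes that no untreated molecules are locked. Yet neighboring cysteines can form their own disulfide, and 10 mM DTT may not break it.

Let free enzyme have activity U, locked enzyme have activity L, and a fraction f of the control be oxidized. With complete crosslinking, additive rates and equally effective locks, the control gives fL + (1 − f)U. Apparent activation is therefore

A = L / [fL + (1 − f)U] ≤ 1/f.

If half the control is locked, even enormous activation looks twofold at most. Recovering L/U requires driving f toward zero.

DTT cleaves disulfides but spares bismaleimide links, so titrate both portions from 0 to 150 mM, including wild type to reveal general inhibition. The untreated-to-treated ratio, f + (1 − f)U/L, falls toward U/L. Assay at the lowest concentration on its low plateau and invert the ratio. Support for this DTT resistance is limited to one helicase, so verify reduction by mass spectrometry after acid quenching and denaturing alkylation.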